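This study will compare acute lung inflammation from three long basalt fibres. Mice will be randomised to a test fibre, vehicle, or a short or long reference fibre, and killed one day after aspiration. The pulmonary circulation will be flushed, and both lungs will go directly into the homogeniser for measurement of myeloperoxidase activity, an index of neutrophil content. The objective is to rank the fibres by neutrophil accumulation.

**Rationale.** Long fibres can be ranked too low when inflammation is measured in airway washings, possibly because congested regions retain cells. Such designs need matched histology of unwashed lungs. Here the entire lung is homogenised, so neutrophils in the interstitium or in blocked airspaces enter the sample. The usual analysis will therefore be used, without an additional group to check washout.

**Measurement.** Coded samples will be assayed in duplicate within the linear range. Blank-corrected activity per millilitre will be multiplied by the dilution factor and homogenate volume to give activity per mouse. The long reference must exceed vehicle for the experiment to be accepted.

**Comparison.** Log-transformed activities will be compared by one-way analysis of variance with Tukey's procedure. Fibres will be ordered by geometric mean, with ratios and 95% confidence intervals. Pairs that cannot be distinguished will be identified as such.

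**Reporting.** Doses will be stated as both mass and fibre number. Conclusions will cover neutrophil accumulation at one day and will make no claim about chronic hazard.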